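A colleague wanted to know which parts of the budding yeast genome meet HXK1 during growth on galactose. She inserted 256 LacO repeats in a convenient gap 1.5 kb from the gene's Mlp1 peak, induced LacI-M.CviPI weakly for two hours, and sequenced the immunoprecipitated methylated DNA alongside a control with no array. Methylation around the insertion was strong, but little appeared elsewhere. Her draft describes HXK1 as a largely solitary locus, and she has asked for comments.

Putting the array as near the target as possible is the natural choice, but beside a nuclear pore attachment site it undercounts partners. Anchored chromatin probably moves too little to carry the enzyme far. Within about 3 kb of the anchor, expect several-fold to over tenfold fewer distant contacts than at 6–9 kb. Her strong local signal offers no reassurance, because nearby DNA is methylated well from either position.

Before calling the locus solitary, she should rebuild the strain with the array 7–9 kb from the nearest Mlp1 peak, checking both sides of the new site. That range is a working choice, and local context may also matter. She should then repeat the labeling, count reads per nucleosome-depleted region, and call gains over the control at log2 fold change above 0.7 and adjusted P below 0.05. Hits beyond 30 kb or on other chromosomes count as long-distance.

The existing map is worth keeping, since it probably picks out the closest partners. The revised draft should give both counts, each with its distance from the anchor.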